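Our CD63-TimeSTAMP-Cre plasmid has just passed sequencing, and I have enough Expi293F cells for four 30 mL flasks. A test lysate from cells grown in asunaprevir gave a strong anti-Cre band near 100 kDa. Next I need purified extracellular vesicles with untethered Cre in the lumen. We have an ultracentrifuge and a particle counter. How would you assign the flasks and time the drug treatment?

Run your two production flasks with no asunaprevir at any stage. Enough fusion reaches the vesicles without protection, apparently because NS3 cuts slowly. Treating and then washing would give you loaded vesicles with hardly any free Cre, and several days in the incubator would not rescue them.

Give the third flask 3 µM drug to provide an intact fusion reference. Transfect the fourth with unanchored Cre to measure passive loading.

Collect everything at roughly 48 hours, purify, and freeze whatever you don't use that day. Regard the extent of cleavage as final at this point.

Blot the lysates alongside matched particle numbers. The cleaved fraction is the 38 kDa signal divided by the sum of the 38 and 100 kDa signals, but let free Cre per particle decide which preparation is best. These blots give only approximate percentages. Confirm that Cre resists added protease unless detergent is present, and compare 0 with 24 hours at 37 °C in case your construct is unusual.

Should you need more cargo, try the Synechocystis DnaB mini-intein with C1A and S155D.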